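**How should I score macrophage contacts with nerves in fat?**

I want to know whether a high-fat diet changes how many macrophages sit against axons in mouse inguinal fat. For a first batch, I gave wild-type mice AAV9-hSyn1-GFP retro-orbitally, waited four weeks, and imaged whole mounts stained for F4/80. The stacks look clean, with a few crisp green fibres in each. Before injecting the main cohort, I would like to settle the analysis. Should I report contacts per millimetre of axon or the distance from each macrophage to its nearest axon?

**Best answer**

Fix the labelling first, because both measures assume that the green fibres represent the innervation. In this depot, systemic AAV9-hSyn1 can miss both tyrosine hydroxylase (TH) and CGRP axons, even though most local nerves contain synapsin. A macrophage touching an unlabelled axon would be scored as far from any nerve. Anti-GFP staining will not recover those fibres.

1. Change the promoter to EF1α. It reaches both classes and produces less non-neuronal signal than CAG, which mostly lights up adipocytes.
2. Inject AAV9-EF1α-GFP retro-orbitally at 1e12 vector genomes (vg) per mouse and wait four weeks. Give some mice saline to establish autofluorescence. PHP.S and AAVrg also reach both classes, but avoid systemic AAV1, AAV5, MaCPNS1 and MaCPNS2 for this job.
3. Co-stain whole mounts for GFP, TH and CGRP. Some fat cells will be green, so measure axon segments clear of them. Remember that TH also marks some sensory fibres.
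4. Before the main cohort, divide the GFP-positive length of each stained class by its total length. Do this for bundles, vessels and parenchyma on both diets. If a class is absent, reconsider the promoter or capsid, however clean the images look.
5. If you later want sensory fibres alone, keep the ubiquitous promoter and use a Cre-dependent construct in Nav1.8-Cre mice. About 3e11 vg of PHP.S injected into the depot limits spread, but budget for only around 30% of the targeted axonal area. Include Cre-negative mice and inspect adipocytes for leak.

Then report contacts per millimetre for each stained class, since nearest-axon distance is inflated by every fibre you miss.

This advice rests on limited qualitative evidence, and other labs' results are mixed, so check it in your own hands. Staining spare tissue from your first batch for TH and CGRP is a quick way to begin.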